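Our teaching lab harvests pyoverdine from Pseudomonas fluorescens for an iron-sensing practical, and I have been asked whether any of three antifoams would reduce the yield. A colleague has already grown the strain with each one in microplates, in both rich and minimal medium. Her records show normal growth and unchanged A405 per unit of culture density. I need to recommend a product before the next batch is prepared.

Pyoverdine output depends partly on oxygen, which even shaken wells can lack. Her controls may therefore have been too restricted, in both media, to reveal a loss. That is not established for our strain, so I will check. I will try all three antifoams at their highest screened growth-neutral doses in tenth-full flasks at 180 rpm, beside matching plates, in biological triplicate. I will compare blank-corrected A405 per unit density with each vessel's own controls, and recommend a product only if its confidence intervals rule out a meaningful loss in both.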